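A hasty reader of mouse colon cytometry would take every cell passing the standard dendritic cell gate for a dendritic cell. Yet some macrophages carry the same surface markers and lack the one normally used to reject them. They raise the count and distort the functions attributed to it.

Likewise, a genetic label that picks out touch-sensing Merkel cells in mouse skin can mark mostly other cells in the mouth. These also respond to pressure, and Merkel cells get the credit. In both cases, a trusted identifier admits strangers in new surroundings.

Exercise.

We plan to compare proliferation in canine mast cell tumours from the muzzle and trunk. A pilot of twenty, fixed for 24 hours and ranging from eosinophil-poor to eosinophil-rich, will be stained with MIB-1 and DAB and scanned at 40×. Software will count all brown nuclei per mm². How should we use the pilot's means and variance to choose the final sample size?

Solution. The calculation inherits a one-signal definition of the target, so any other cells meeting that definition enter both mean and variance. Brown colour corresponds to the gate or genetic label, and granulocytes to the macrophages or oral bystanders. Inflamed tumours will tend to score too high, and we might size the study to detect a difference in inflammation.

Granulocytes in these tumours often stain weakly and nonspecifically, inflating density as well as percentage. Unlike the colon macrophages, which take extra markers to separate, they can be partly screened out by intensity. Rescore the pilot as strong nuclei per mm², starting below 70 on a 0–255 scale with 0 darkest. Tune that limit on inflamed slides, and check a subset by KIT double labelling, since strong nuclei aren't proven to be tumour cells. Then calculate sample size from the rescored values, both with and without tumours whose inflammatory cells exceed 10% of tumour cell numbers.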